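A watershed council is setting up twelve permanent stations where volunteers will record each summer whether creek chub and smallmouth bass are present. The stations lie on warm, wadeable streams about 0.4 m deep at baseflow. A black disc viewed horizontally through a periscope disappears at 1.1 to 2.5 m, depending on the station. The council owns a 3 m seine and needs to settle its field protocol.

**Question 1. Should volunteers snorkel the clearest stations and seine the hazier ones?**

No, they should snorkel all twelve, once they can identify both fish underwater. Every station exceeds 1 m visibility, and both species swim in the open. Haze reduces detection by seine as well as by eye, so changing gear does not escape it. Snorkeling often detects such fish two to three times as frequently, though sometimes the methods tie. It also improves with depth up to about 0.4 m, whereas seining does not.

**Question 2. Suppose per-visit detection is 0.6 by snorkeling and 0.25 by seining. How often would two visits overlook an occupied station?**

For k independent visits with detection p, the chance is (1 − p)^k. That gives 16% for snorkeling and about 56% for seining. Even three seine visits would miss slightly more than one snorkel visit.

**Question 3. When would capture be justified?**

Use it when visibility drops below 1 m, water is too shallow, or identification requires specimens. If darters join the target list, snorkeling may offer no advantage. Check by snorkeling and then seining the same stations.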